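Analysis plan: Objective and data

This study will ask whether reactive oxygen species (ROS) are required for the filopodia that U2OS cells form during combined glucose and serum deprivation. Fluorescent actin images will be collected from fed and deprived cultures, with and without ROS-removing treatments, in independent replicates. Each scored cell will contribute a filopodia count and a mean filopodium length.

A quick analysis based on propyl gallate would wrongly declare ROS unnecessary. At 20 µM, this antioxidant increases the number of filopodia in deprived U2OS cells without lengthening them, even though the underlying response needs H₂O₂. It will therefore play no part in our test of dependence.

The primary contrast will be the mean count after two hours of deprivation with 60 µg/mL catalase minus the mean count after deprivation alone. We expect a large negative difference. Heat-inactivated catalase will control for the addition of protein.

The supporting contrast will compare fed cells exposed to 0.2 mM H₂O₂ for two hours with untreated fed cells. We expect peroxide to reproduce the induction. A glucose add-back group will separate the contributions of glucose and serum.

Scorers will be blind to treatment. Contrasts will be calculated within each replicate and summarized with confidence intervals across replicates, with length analyzed apart from number. Suppression by active catalase, supported by induction with peroxide, will be reported as showing that the response depends on H₂O₂.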